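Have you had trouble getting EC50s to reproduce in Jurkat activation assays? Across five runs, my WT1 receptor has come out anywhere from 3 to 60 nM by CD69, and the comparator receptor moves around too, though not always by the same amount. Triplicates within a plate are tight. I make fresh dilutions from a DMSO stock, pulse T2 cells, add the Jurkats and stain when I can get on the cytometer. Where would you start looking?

I'd start with the time between adding the Jurkats and staining. CD69 accumulates towards a plateau, and weaker responses catch up with time, so a variable endpoint can shift the EC50 differently for each receptor. Two- to threefold variation between days is common, but twentyfold is fixable. Tight triplicates only show that the pipetting within a plate is good.

In order, I would tackle these:

1. Fix the timing. Pulse for 90 minutes and coculture for a set period, starting with four hours, since overnight incubation can understate the gap between receptors. Then stain cold, fix in 1–2% paraformaldehyde for 15 minutes, wash and refrigerate until the cytometer is free, ideally within a day or two.

2. Standardise the peptide. Use single-use DMSO aliquots and low-binding tubes, change tips at every dilution and dilute just before use. If yours is the RMF epitope, its methionine can oxidise, so an old, repeatedly opened stock is suspect.

3. Control the cells. Split both lines and the T2 cells the day before, keep them below about a million per mL, and use a narrow passage range and one serum lot. Count them for a fixed ratio, such as 50,000 of each per well, and record surface TCR each run, since drift can affect one line alone.

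4. Check the fits. Use eight to ten doses spanning both plateaus and the same four-parameter model throughout. A poorly defined top can move an EC50 severalfold.

Before doing anything new, plot your five log EC50s against coculture time, if you recorded it, and inspect the plateaus. Then set up replicate plates from one dilution series and stop them at 2, 4, 6 and 20 hours, including old and fresh peptide stock on each. That separates the two leading causes in one experiment. Four hours may not be best for your receptors, so settle on a time when the stronger line is above background but still rising.

Always run both receptors on the same plate and report their EC50 ratio, as a geometric mean across runs. If scheduling remains difficult, an NFAT luciferase reporter read at six hours avoids the cytometer altogether.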